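Any method that relies on binding overlooks molecules whose binding sites are unavailable. Our users may meet this at several benches.

In purification, certain tagged proteins carrying positively charged peptides dissolve well but wash past the nickel resin meant to catch them. A concealed tag is one possible reason, and prolonged treatment with mild detergent improves recovery.

In blotting, secreted ApoE, a fat-transporting protein, can look scarce to one antibody until its sialic acid sugars are removed. These possibly block the antibody. At both benches, preparation decides how much of the protein is found.

A typical imaging inquiry runs as follows.

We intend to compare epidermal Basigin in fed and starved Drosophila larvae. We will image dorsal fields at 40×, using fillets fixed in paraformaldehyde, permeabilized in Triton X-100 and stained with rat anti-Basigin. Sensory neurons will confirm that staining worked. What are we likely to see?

This plan also estimates amount from binding to a processed target, so unavailable protein will count as none. Epidermal Basigin, like the uncaptured protein or faint ApoE, is there but missed. Fixation possibly masks it, while neurons and neuromuscular junctions still stain, provided the buffers contain the Tween-20 this antibody reportedly needs instead of Triton. Expect blank epidermis even in fed larvae, which could conceal any dietary effect.

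Changing detergent alone won't rescue this sample. We recommend 15 minutes of primary antibody on live fillets, at 1:100 in detergent-free saline, followed by three PBS rinses and 18 minutes in 4% paraformaldehyde. Substitute Tween-20 for Triton afterwards, and adjust the dilution using the epidermal signal, however good the neurons look.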